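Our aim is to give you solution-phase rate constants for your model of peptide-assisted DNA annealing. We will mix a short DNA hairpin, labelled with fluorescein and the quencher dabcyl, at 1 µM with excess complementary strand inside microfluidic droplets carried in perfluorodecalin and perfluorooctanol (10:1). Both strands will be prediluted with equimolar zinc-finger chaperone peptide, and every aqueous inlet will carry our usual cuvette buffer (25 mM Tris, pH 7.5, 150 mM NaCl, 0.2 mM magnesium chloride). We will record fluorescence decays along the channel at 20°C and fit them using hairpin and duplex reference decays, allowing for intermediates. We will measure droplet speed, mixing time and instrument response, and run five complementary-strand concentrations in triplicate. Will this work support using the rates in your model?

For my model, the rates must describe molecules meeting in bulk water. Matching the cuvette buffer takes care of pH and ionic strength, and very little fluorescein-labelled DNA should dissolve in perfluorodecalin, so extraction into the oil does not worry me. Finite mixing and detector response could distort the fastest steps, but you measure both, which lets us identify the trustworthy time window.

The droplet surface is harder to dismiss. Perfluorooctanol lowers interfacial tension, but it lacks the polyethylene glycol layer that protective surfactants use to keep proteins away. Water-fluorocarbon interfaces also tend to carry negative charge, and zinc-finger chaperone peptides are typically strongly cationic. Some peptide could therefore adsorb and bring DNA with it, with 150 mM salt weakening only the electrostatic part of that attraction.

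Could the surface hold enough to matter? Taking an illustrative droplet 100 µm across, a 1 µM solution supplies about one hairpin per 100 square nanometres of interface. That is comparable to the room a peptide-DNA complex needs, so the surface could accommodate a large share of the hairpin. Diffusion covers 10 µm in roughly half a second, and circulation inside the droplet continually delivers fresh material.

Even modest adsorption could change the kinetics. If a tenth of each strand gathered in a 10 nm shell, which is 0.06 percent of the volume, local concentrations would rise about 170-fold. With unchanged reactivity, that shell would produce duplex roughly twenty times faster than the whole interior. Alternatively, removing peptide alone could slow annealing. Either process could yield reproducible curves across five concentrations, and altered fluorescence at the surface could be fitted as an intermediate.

The adsorbed tenth was purely illustrative, and nothing I have calculated says whether the real fraction is significant. An interface holding much labelled DNA would probably change its fluorescence decay, so the useful question is whether decays in this oil and at this salt concentration resemble those in bulk water.

No first-principles estimate can answer that; it has had to be measured experimentally. With this dye pair and carrier, the discrepancy belongs to low-salt buffers and fades as NaCl reaches 150 mM. Why it fades remains uncertain, and the basis is too slim to generalise to other oils or labels. Your conditions need no such extrapolation, however, since each aqueous stream already contains 150 mM NaCl.

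Proceed with the existing buffer and carrier. During set-up, pass some equilibrated, peptide-containing hairpin down the channel and check that its decay stays constant and matches the cuvette trace. I think a discrepancy is unlikely, and I expect this work to provide rates I can treat as solution-phase constants.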